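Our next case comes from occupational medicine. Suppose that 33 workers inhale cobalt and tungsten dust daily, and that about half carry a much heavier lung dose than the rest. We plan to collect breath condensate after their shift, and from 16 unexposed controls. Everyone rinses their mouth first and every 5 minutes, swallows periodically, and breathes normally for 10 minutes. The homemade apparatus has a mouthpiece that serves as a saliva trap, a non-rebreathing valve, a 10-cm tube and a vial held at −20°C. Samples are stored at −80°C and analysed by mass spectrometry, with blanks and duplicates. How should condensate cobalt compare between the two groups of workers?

If this comparison misled you despite clean blanks and matching duplicates, the fault would have to lie before the vial, since those checks say little about where the cobalt came from or how much lining fluid was collected.

I would look first at dilution. Condensate is almost entirely water vapour, and non-volatile cobalt arrives in a tiny, variable amount of airway aerosol. That can move individual readings severalfold. To erase a large group difference, however, the heavily dosed workers would have to shed consistently less aerosol, by about the same factor as their extra dose. With everyone breathing normally through the same apparatus for the same time, scatter is much likelier than such a cancellation.

Next I would consider dust from the mouth, which a blank cannot reveal. Repeated rinsing, swallowing and the saliva trap leave little opportunity for it to dominate. Any remainder would probably be greater in the more exposed workers, so it might exaggerate the gap but is unlikely to reverse it. Collecting away from the workshop keeps directly inhaled dust similarly small.

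Finally, condensate samples the airway surface, so it could miss old material held in tissue or macrophages. That would matter if your groups differed only in exposure from years ago. These workers inhale dust daily and are sampled just after a shift, and cobalt dissolves appreciably in lining fluid, so a heavier dose should mean more cobalt available to be exhaled.

You should expect clearly higher condensate cobalt in the workers with the heavier lung dose, with the other workers lower and the unexposed controls lowest. Values will probably be skewed, with some overlap between individuals. The measurement should rank the groups correctly, though their concentration ratio need not equal the ratio of their lung doses.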